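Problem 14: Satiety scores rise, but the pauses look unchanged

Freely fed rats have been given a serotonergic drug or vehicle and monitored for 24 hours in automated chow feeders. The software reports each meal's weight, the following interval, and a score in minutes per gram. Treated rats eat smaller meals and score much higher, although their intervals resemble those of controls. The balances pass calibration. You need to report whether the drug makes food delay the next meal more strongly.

**Likely cause.** Shrinking the denominator raises the score even when waiting is unchanged. The score also overlooks food remaining from previous meals and counts baseline waiting as an effect of eating.

**Remedy.** Export the timed records and estimate fullness x, starting from zero after a long pretreatment pause. At each meal's end, set x = max(0, √(previous x) − k × gap/2)² + meal grams, where gap is the preceding time without eating. Give both groups the emptying constant k that best predicts held-out vehicle intervals.

Pair every complete interval with its starting x. Fit `interval ~ x * group + (1 | rat)` separately for light and dark, carrying x between phases. Compare the slopes, which give extra delay per gram, and the predicted intervals at matched x.

**Verification.** Check the lines against moving averages, and repeat at 0.5k and 1.5k. If the groups' lines coincide, the drug may simply end meals sooner. Test that by logistic regression of meal termination on fullness after each bout. If the treated slope is steeper, measure emptying before claiming increased sensitivity.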